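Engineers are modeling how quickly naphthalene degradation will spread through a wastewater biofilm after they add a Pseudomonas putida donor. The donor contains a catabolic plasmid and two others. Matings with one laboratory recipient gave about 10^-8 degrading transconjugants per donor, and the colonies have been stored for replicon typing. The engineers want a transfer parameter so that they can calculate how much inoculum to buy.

Suppose a fraction r of donors have moved the genes onto a conjugative plasmid that transfers at frequency c. The first mating measures f ≈ rc. Transconjugants inherit the finished product, however, and may donate it at c. If c were 10^-2, r would be about 10^-6, and using f throughout would understate onward transfer a millionfold.

With several products, f becomes a sum of such terms, each weighted by its recovery in the chosen recipient. A weight near zero hides a product, and further picking leaves that weight unchanged.

It follows that the engineers should cross the same donor cultures with three counterselectable recipients of different lineages. They should type 20–30 colonies apiece for the genes and all replicons, resolving structures by long reads. Recipient effects have sparse, conflicting support, so comparing these sets is a necessary check.

They should then transform each product into one plasmid-free host and measure transfer into a common recipient and the original one. Where frequency jumps, the model needs separate formation and spread terms. These laboratory values require validation in biofilm before they set the dose.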